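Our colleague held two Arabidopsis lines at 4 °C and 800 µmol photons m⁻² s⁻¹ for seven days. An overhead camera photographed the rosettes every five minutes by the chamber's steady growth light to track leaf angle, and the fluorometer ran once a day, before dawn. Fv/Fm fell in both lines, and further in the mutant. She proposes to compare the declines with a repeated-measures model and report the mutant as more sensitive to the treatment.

Measuring photosystem II efficiency takes a saturating pulse, which can itself affect the leaf. Over days of bright cold, pulsing more often than hourly may inhibit plants, and long daytime dark periods may add stress. Here, however, the five-minute photographs used only the growth light. The plants received one predawn fluorescence measurement daily and had uninterrupted days, so the schedule needs no change. She should go ahead, fitting Fv/Fm against line, day and their interaction, with plant as a random effect. A reliably greater decline in the mutant supports her reading.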